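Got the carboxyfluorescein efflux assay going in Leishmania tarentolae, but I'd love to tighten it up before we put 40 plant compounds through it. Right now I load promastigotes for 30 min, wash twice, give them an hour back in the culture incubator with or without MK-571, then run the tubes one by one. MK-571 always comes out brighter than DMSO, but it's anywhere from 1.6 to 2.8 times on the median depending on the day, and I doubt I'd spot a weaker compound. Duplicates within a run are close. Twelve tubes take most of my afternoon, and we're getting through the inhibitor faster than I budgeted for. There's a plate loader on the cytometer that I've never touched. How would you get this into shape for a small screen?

Move it into 96-well plates, stop efflux with cold, and score compounds against each plate's controls. Close duplicates suggest the variation comes from culture state or timing, so always use mid-log cells seeded the same way.

First run DMSO and MK-571 at 0, 30, 60, 90 and 120 minutes, since an hour at 26 °C may leave too little efflux to inhibit. Try 32 and 37 °C alongside for the first hour. Brief warming widens the inhibitor gap in Trypanosoma cruzi, probably by speeding export, but L. tarentolae may not tolerate it, so switch only if the gap grows and viability holds. Pick the time when DMSO cells have lost about 70 to 80% of their signal, then titrate MK-571 to the lowest fully effective dose.

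Load and wash one batch, then dispense 100 µL per well at about 5 million cells/mL, which takes a tenth of the inhibitor of a 1 mL tube. Forty compounds in duplicate, at perhaps 20 µM, leave 16 wells for DMSO, MK-571, time-zero and unstained controls. Match DMSO at 0.5% or less.

Stop with ice-cold PBS, spin, and resuspend cold with propidium iodide. Collect 5,000 live cells per well with loader mixing on. Rehearse with alternating DMSO and MK-571 wells, aiming for Z′ above 0.5. If the signal drifts as the plate warms, read chilled half plates.

Scale the medians with DMSO as 0% and MK-571 as 100%, screen on two days, and retest anything three standard deviations above DMSO. Check hits without dye too, because plant compounds often fluoresce.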